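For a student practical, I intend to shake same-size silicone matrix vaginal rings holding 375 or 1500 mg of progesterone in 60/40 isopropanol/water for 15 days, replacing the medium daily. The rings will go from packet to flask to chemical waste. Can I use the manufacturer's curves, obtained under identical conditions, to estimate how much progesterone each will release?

Reading the amounts straight off those curves is the natural first move, and here it is correct. Such curves mislead when used to predict wear: over about 18 days in the vagina, these two loadings release nearly equal amounts. Your rings will release only into the solvent in which the curves were measured.

Take each strength's cumulative release at day 15, and multiply by the number of rings for a class total. Expect roughly three times as much from the stronger ring, and prepare the practical on that basis.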